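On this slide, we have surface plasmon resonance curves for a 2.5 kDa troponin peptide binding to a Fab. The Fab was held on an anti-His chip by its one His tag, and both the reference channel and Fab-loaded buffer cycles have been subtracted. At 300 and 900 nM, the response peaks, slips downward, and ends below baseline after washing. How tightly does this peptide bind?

Once you exclude reference binding, suspect that peptide binding releases Fab. Your blanks never saw peptide, so they miss this, and each departing Fab weighs twenty peptides. A global 1:1 fit will mislead you.

Split the phases. Cut association before the downturn, fit rising exponentials, and plot their observed rates against molar concentration. That slope is ka. Fit dissociation as A × exp(−kd × t) plus a free offset that can go negative, then divide kd by ka for KD. The mechanism is unproven and bias may remain, so check that your answer survives dropping 900 nM.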